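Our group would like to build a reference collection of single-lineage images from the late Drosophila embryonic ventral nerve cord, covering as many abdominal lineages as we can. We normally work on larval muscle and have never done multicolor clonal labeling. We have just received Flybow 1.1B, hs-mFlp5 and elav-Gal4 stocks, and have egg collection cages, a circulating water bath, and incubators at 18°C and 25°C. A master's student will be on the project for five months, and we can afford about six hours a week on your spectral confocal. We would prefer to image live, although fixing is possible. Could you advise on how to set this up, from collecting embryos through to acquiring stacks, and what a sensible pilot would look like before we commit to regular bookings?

I'd start with a heat-shock titration and image live at stage 16. First combine elav-Gal4 and hs-mFlp5 in one stock, allowing four to six weeks, then cross virgins to Flybow males.

Collect for an hour on yeasted apple juice plates at 25°C, discarding the first plate. Shock separate cohorts at 2.5 to 3.5 hours after laying (stages 5 to 8) and 6 to 7 hours (stage 11). Recombination seems to follow neuroblast delamination, so early shocks alone undersample late-delaminating lineages. Take early lineages from the first cohort, where they are fuller, though survival is poorer and first-born neurons are often still missing. Float sealed plates at 37°C for 10, 20 or 30 minutes, keeping an unshocked control. Stage 16 falls at 13 to 16 hours at 25°C, and 18°C roughly halves the pace, allowing morning imaging.

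Dechorionate in 50% bleach for two to three minutes, rinse, and glue embryos ventral side against a coverslip under halocarbon oil. Use a 40x or 63x immersion objective, 0.2 µm pixels and 0.5 to 1 µm steps. Excite mTurquoise, EGFP, mCitrine and mCherry near 440, 488, 514 and 561 nm, and unmix. Default EGFP supplies your landmarks. If twitching spoils stacks, go slightly younger or use fixed fillets, which also allow Fas2 staining.

Pilot with three sessions and about 30 embryos per condition, prescreened on a fluorescence microscope. Book regularly once you get around five isolated, traceable clones per session, matched to the DiI atlases (Bossing 1996, Schmidt 1997). Tally lineages by cohort, and if one stays scarce, move the shock toward its delamination time. Expect a partial collection of the roughly 30 lineages in five months, with few glia given this driver.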